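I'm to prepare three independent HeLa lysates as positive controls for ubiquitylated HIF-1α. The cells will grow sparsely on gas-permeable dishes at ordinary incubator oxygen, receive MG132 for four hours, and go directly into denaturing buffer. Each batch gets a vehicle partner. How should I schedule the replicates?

Local hypoxia could switch off HIF-1α ubiquitylation, but sparse cells on permeable dishes will have ample oxygen.

I do notice that I'm blocking disposal well before measuring a tag that gets recycled. That can starve a later burst of tagging. Proteasome or p97 inhibitors given before UV can suppress DDB2 ubiquitylation, probably by exhausting free ubiquitin, though reports differ and I'd check it in any stimulation experiment.

That problem requires a new demand arriving after the block. In oxygenated cells, HIF-1α is ubiquitylated and destroyed continuously, so its conjugates start collecting as soon as the drug acts. This is the established use of MG132.

I'll use three successive passages, seeding a pair of dishes the day before each harvest. Drug or vehicle goes in at nine, I'll lyse at one, and all six samples can be immunoprecipitated and blotted together.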